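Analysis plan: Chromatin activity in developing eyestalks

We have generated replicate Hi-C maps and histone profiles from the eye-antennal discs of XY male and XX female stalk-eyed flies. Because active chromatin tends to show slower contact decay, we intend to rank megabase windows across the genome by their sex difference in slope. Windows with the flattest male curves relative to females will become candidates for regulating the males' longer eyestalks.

X-linked windows have a pairing partner only in females, given the somatic homolog pairing typical of flies. They could therefore top our ranking without any regulatory difference. An unaccompanied fibre is thought to bend more freely, shifting contacts towards longer separations, and equal coverage will not undo that.

We will fit coverage-matched log-log slopes over 50–375 kb, then give the X its own baseline. Using female chromatin states on 10 kb beads, we will simulate self-avoiding, semiflexible homologs joined at every active bead, 75% of Polycomb beads and half of the others. A second set of runs will keep those states but begin with separate, untethered copies, allowing the refolding that read filtering would miss. Each condition will contribute a few hundred trajectories, with contacts called within 160 nm.

X windows will be ranked by their measured shift minus the simulated shift, and we will check whether inactive windows flatten as unpairing predicts. Because the correction derives from one Drosophila model, we will retain only candidates that persist across plausible tethering fractions and rigidities.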